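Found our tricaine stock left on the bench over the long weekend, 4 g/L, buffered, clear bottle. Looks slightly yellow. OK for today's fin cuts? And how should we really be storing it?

I'd make fresh. Tricaine degrades in light, and yellowing means you can't trust its potency or rule out toxic breakdown products. Send the old bottle to chemical waste.

- Dissolve 400 mg in about 98 mL water, bring to pH 7 with roughly 2 mL of 1 M Tris pH 9, and top up to 100 mL. Weigh the powder in a hood.
- Freeze dated, single-use aliquots at −20 °C, where they keep for months.
- Keep any thawed stock at 4 °C in foil or an amber bottle, and replace it within a week or two, or sooner if it discolours.

For today, dilute about 4 mL into 100 mL of fish medium (160 mg/L), and check that the touch response has gone before cutting.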